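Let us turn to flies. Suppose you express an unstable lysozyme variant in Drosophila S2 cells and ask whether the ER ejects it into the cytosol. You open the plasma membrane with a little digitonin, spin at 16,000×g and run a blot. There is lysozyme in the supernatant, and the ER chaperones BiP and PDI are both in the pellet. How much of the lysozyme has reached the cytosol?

Most people would quantify that band, trusting the chaperone controls, but those controls report ER rupture and can miss transport vesicles. Vesicles stay afloat at this speed, with their cargo still enclosed. Your band therefore sets a ceiling on the free lysozyme extracted, and the true amount could be almost nothing.

So spin again, at 100,000×g for thirty minutes in the cold. Check that a vesicle marker, such as fly ERGIC-53, has left the liquid. Then give both supernatants trypsin, with and without detergent. Count as free only what stays soluble and is digested without detergent.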